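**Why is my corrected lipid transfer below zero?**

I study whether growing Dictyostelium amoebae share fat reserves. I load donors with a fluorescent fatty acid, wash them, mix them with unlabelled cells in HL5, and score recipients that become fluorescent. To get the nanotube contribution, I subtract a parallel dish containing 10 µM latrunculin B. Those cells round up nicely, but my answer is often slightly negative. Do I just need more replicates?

Negative values arise when the background dish transfers more label than the test dish, through noise or because the treatment opens a route. Yours may do the latter. That latrunculin B dose gives Dictyostelium around 25 times its usual number of nanotubes. Microtubules may hold them up, so rounding tells you nothing about their loss. More replicates won't fix this, and neither will 5 µM latrunculin A, in which tubes also form.

Switch the background dish to 50 µM cytochalasin D, and keep the drug in throughout.

Support for this is limited, so verify it first. Treat four DMSO-matched dishes for 20–60 minutes at 22 °C with solvent, your latrunculin dose, cytochalasin, or the two together. Count connections above the glass in live z-stacks, aiming for 1,000 cells each. You want abundant tubes with latrunculin alone and practically none wherever cytochalasin is present.

Then calculate solvent transfer minus cytochalasin transfer. Describe the result as cytochalasin-sensitive, because the drug can also hinder feeding and crawling, and look for label actually travelling along tubes.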